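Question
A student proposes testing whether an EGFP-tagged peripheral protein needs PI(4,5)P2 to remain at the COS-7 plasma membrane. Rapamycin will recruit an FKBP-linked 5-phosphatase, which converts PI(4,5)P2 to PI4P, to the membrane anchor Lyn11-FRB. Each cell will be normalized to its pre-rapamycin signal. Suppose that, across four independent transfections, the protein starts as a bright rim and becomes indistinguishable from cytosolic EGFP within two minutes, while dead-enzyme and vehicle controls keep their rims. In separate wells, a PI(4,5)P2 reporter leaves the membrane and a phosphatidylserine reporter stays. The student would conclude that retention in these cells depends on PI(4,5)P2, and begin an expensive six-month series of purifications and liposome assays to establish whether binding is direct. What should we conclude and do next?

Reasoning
The conclusion rests on what separates the active-enzyme cells from their controls. Rapamycin exposure and crowding of the membrane by a recruited protein are shared with the dead enzyme, which leaves the rim intact. Bleaching and elapsed time are shared with both controls. The cause therefore lies in catalysis, but catalysis does more than remove PI(4,5)P2.

It can also change cell shape. COS-7 cells are known to be flat, and a bright rim can partly reflect folded membrane, so collapsing ruffles might imitate release. However, that should also erase the phosphatidylserine reporter's membrane signal, which stays. The same observation argues against wholesale loss of membrane or of anionic lipid. The reporters were in separate wells, but a complete response across four transfections leaves little need for cell-by-cell pairing. Nor is normalization magnifying a trivial change, since the signal goes from a bright rim to a cytosolic pattern.

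The reaction also produces PI4P, so the protein could be responding to the product. That would require a lipid already plentiful at the plasma membrane to expel, upon a further rise, a protein that was previously well retained. This is possible but much less plausible than loss of a binding site. Extra PI4P would more naturally mask dependence by substituting for PI(4,5)P2, which would have mattered had the rim persisted.

Finally, depletion reduces local charge and can release other proteins, including links to cortical actin. Two minutes is too short for changes in gene expression to explain the result, but ample for a binding partner to leave. These routes survive, yet each is still a form of PI(4,5)P2 dependence. They would undermine a claim of direct, specific binding, which the student has not made. Purified protein on defined liposomes addresses that open question, and another cellular depletion experiment would not settle it.

It can be concluded with good confidence that retention in these cells depends on PI(4,5)P2. The purifications and liposome assays should begin as proposed.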